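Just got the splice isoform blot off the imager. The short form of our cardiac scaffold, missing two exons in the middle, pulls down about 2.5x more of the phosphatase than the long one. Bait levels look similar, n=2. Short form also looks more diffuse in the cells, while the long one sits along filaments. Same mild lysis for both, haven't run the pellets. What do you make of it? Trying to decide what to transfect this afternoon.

My bet is that the short form is more available because it has lost a filament anchor. Mild lysis could leave the long form's phosphatase complexes in the pellet, even with similar bait on the beads. Alternatively, the exons could mask the docking site.

Transfect long, short and empty vector again, in duplicate. Lyse one set as before and blot equal proportions of total, supernatant and pellet for both proteins. Run today's pellets too, if you kept them. Fix the other set and see whether the phosphatase follows the long form onto filaments.

If the long form takes phosphatase into the pellet, compare binding using soluble fragments or purified proteins. If both are equally soluble and the difference holds, delete each exon separately.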